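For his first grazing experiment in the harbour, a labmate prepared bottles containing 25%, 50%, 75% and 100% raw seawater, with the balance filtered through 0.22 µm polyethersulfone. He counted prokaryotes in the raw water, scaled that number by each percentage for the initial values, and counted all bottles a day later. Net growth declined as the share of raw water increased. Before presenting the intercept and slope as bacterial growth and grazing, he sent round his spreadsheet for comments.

Each diluted bottle received cells from two sources: the raw water and the filtered water. The membrane stops grazers, but about a tenth of coastal prokaryotes commonly get through. The more filtrate a bottle receives, the more uncounted cells it gains. His spreadsheet records these as growth, so it would show a downward slope even without grazing.

He can repair the estimate as follows.

First, replace the initial values with N₀ = N × [D + (1 − D) × f], where N is the raw count, D the raw-water share and f the fraction passing. For polyethersulfone, 0.12 is a reasonable default. His diluted bottles then start at 34%, 56% and 78% of raw abundance.

Second, recalculate net growth as ln(Nₜ/N₀)/t. This lowers the three values by about 0.31, 0.11 and 0.04 per day and leaves the undiluted value alone.

Third, refit against the original D, which still describes the grazers. The intercept, which gives growth, and the slope's magnitude, which gives grazing, will each drop by roughly 0.4 per day.

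Fourth, repeat with f = 0.09 and 0.15, and label the rates provisional. That range is not widely tested and does not carry over to other membrane materials. Counting leftover filtrate now would not settle the matter, because its cells may have multiplied.

On the next run, he should measure f as fresh filtrate count divided by raw count, using the same membrane and volume as for the diluent. The cytometer threshold must admit dim cells, and the filtrate must not be subtracted as a blank. He should count every bottle at time zero, check those counts against the formula and use them for the rates.

He should also incubate filtrate by itself. Its occupants are smaller than average and differ taxonomically from retained cells, and correcting the starting numbers cannot remove that difference between treatments.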